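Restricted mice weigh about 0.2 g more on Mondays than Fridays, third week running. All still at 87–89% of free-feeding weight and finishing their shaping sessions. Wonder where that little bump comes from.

Most likely it's the weekend routine. If there are no sessions, the mice may be a little less active or get slightly more chow to replace their rewards. A later Sunday feed would also do it, by leaving more food and water in the gut at Monday's weighing.

A difference of 0.2 g is about 1% of a mouse's weight, well within normal daily variation. At 87–89% and finishing their sessions, they're doing fine, so keep the ration as it is.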